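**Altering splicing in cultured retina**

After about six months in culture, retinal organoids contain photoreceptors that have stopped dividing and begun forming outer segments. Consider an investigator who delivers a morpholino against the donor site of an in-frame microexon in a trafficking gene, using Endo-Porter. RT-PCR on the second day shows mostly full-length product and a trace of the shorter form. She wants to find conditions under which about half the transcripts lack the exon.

She should add time and doses first. Higher concentrations improve early skipping but become toxic from roughly 25 µM, whereas the response to 10 µM can grow for weeks. One dose may yield about a third skipped by week four, and weekly dosing over half. She should run both schedules for at least a month, monitor lactate dehydrogenase release, and calculate 100 × skipped / (skipped + full-length) weekly against age-matched control-oligo cultures. These expectations have a slender basis, and the weekly samples test them for her gene.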